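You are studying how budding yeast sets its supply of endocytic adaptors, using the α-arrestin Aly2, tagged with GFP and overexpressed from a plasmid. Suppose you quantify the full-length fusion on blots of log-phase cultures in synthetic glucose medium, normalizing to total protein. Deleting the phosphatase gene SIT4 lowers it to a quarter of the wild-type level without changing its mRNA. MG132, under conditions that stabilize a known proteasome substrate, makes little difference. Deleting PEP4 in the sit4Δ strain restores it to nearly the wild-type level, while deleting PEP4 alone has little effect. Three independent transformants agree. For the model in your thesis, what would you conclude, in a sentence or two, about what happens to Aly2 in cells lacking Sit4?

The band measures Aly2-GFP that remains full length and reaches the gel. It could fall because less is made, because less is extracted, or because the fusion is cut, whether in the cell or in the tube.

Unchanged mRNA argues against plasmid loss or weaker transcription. Three transformants make a clonal accident unlikely, and the controlled MG132 test gives little support to the proteasome. The firm positive result is that the loss needs Pep4.

Does needing Pep4 mean that Aly2 reaches the vacuole? I can picture two double-mutant cells that give the same band. In one, Aly2 has been delivered and lies undigested in the lumen. In the other, it stays in the cytoplasm because a vacuole without proteases has changed the cell's nutrient state, and the trigger for its loss has gone. The second deserves real weight here, since the loss was caused by removing a phosphatase involved in nutrient signaling. I cannot establish that mechanism, but nothing measured excludes it. In both pictures, deleting PEP4 alone would do little, because the extra loss only begins without Sit4.

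For the thesis, I would write: "Depletion of overexpressed Aly2-GFP in sit4Δ cells is post-transcriptional, largely insensitive to MG132 and dependent on Pep4, possibly indirectly. These data do not locate its degradation." The one experiment I would add is microscopy of all four strains with the vacuoles stained, looking for luminal GFP. I am sure of the genetic requirement, and would leave the compartment unassigned unless delivery is seen.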